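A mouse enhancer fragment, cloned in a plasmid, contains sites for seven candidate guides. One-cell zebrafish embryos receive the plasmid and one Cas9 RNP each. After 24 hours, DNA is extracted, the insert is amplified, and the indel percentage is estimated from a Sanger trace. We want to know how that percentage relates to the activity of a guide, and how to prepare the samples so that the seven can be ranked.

PCR samples every amplifiable plasmid, wherever it was. Let f be the fraction in nuclei and E the edited fraction of those copies. Cutting and repair are mainly nuclear, so assume the remainder is unedited:

Observed editing = f × E + (1 − f) × 0 = f × E.

A small f therefore pushes even an excellent guide below Sanger detection. Because f is unknown, we cannot divide it out, and washing embryos leaves intracellular plasmid untouched. We must raise f physically.

Homogenize 20 dechorionated, washed embryos in ice-cold isolation buffer. Pellet at 10,000 × g for 8 minutes, resuspend in 200 µL, and spin through 200 µL of 1 M sucrose in PBS at 5,000 × g for 8 minutes, all at 4°C. Repeat the cushion, digest with proteinase K, heat-inactivate, amplify with backbone primers and use TIDE.

To raise E, inject about 3 fmol of RNP, twice the genomic dose, separately from the 10 pg of plasmid. Compare guides at equal doses.

The cytoplasmic explanation is likely but unproven. Test it by checking that the pellet shows more editing than the first supernatant.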